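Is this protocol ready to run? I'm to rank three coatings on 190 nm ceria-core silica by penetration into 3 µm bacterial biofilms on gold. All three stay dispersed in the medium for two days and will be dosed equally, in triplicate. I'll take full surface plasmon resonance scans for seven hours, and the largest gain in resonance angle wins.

Aggregation is the obvious worry, but the suspensions stay stable far longer than the run. I'm less comfortable with scoring on one number that both the additive and the sample can move. If they move it in opposite directions, a real arrival can look like nothing at all.

Here, particles entering the bottom 300–400 nm push the angle up, while the biofilm, probably by loosening, pulls it down. The angle can fall for about eight hours with or without penetration. At seven hours I could reject our best coating.

So the scoring must change. Reflectivity at the plasmon minimum is the better early indicator, because scatterers near the gold make the dip shallower. The waveguide feature is no substitute, being liable to fade away. I'll inject after angle and minimum reflectivity level off, fit each dip without rescaling, and subtract a particle-free control. Then I'll rank coatings by the size and speed of any sustained reflectivity rise, and confirm the winner's depth by confocal imaging.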